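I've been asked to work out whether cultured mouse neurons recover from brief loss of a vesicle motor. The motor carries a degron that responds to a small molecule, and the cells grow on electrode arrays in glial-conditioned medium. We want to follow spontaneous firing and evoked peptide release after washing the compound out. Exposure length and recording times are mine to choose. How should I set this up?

Both measurements sit a long way from the thing I'm removing. Processes like that can coast, perhaps on material put in place earlier, and the shortage itself lasts until new protein is made. So the end of treatment needn't be the low point.

Here the terminals might keep releasing peptide from vesicles that have already arrived. If I took washout as my worst case, I could call release independent of the motor, then blame its later decline on ageing cultures.

With auxin depletion in worms, each behaviour has its own delay, and an intact one can fail during washout as another improves. I don't know that these cells do likewise, so onset curves come first. I'll sample both outputs from 1 to 24 hours of continuous compound, at matched culture age, and longer if either holds. I'll pick the shortest exposure that gives the defect we want, and blot for the motor afterwards. Any output whose delay is shorter than the whole low-protein period may fall late. Both get recorded at washout, 24 and 48 hours, beside vehicle-treated sister cultures.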